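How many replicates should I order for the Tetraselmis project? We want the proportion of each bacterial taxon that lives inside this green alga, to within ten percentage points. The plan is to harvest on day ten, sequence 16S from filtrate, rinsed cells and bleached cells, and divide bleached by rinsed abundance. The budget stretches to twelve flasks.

Before calculating power, I notice that the estimate equates surviving a treatment with being inside. Any loss of protected material would bias every sample, and replication would only tighten the interval around a wrong number. Read shares also shift whenever other taxa are removed.

In a dinoflagellate, a true internal resident can sink from about a third of reads to under 5% on bleaching. Internal DNA damage or a large extracellular stage may be responsible. For Tetraselmis that's only a suspicion, but my ratio could dismiss a resident as a hitchhiker.

I'll drop the ratio and replicate for the comparison of rinsed cells with filtrate. Remaining money goes to confocal imaging with taxon-specific probes and antisense controls, which should show whether depleted taxa occur inside. Those enriched over filtrate stay "closely associated, location unresolved" until imaged.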